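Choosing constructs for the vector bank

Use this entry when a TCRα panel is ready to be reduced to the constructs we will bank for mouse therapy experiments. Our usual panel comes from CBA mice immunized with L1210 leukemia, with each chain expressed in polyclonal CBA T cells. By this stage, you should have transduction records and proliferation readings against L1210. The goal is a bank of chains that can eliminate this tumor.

1. Hold every construct for now. Killing can occur without measurable proliferation, so the L1210 readings alone may exclude about half the effective chains.
2. Screen against mitomycin-treated DBA/2 splenocytes and L1210 in parallel. They share an MHC haplotype, but splenocytes can reveal responses the tumor misses. Combine 100,000 responders with 300,000 splenocytes or 50,000 tumor cells for 72 hours, in triplicate, and repeat independently.
3. Score the assays separately by ANOVA with Tukey's correction. Require responses above syngeneic and responder-only backgrounds, and above allogeneically stimulated untransduced and vector-only cells, because polyclonal T cells are already alloreactive.
4. Carry forward anything that passes once, with either stimulator. Demanding agreement between stimulators throws away killers.
5. Mix candidates 2:1 with untreated fluorescent targets for 24 hours, then measure the fraction of targets stained by propidium iodide. Bank chains that kill L1210 significantly above control T cells and spare a syngeneic tumor, since splenocyte reactivity alone does not establish tumor recognition.
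6. Check some double failures for killing before disposal. Little is known about them, and the loss estimate above is tentative.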